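Spin blood for ten minutes at 1000 to 2000 g, and you remove most of the platelets that inflate measurements of a certain plasma lipid. Spin harder for twice as long, and the reading creeps back up, possibly because packed red cells release their own supply. Notice the general shape: improvement, an optimum, and then decline.

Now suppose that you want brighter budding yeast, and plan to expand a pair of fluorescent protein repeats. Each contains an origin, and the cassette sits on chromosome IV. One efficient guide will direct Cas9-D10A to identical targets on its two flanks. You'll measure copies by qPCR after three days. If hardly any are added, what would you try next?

You have applied full force at both ends, without trying anything less. If you're already beyond an optimum, pushing further takes you the wrong way. Your nicking is the spin, and your added copies are the clean plasma. Hunt for a fiercer guide, and you may lose a perfectly expandable cassette.

Now, the centrifuge can't tell you how to ease off. That comes from yeast, where matched strong nicks can fail outright and unequal ones work, perhaps because both ends break together less often. So change one target, and express two guides. Aim for a partner with a third to half of the strong guide's solo rate, measured in the rebuilt cassette. Try a weak one as well, because it can help greatly while doing little alone. Then keep whichever pair adds most copies per generation.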